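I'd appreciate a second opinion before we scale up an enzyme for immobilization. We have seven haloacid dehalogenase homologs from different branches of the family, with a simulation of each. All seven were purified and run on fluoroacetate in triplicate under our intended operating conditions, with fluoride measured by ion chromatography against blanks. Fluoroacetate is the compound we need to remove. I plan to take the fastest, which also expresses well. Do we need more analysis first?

Go ahead with your choice. Trouble arises when people infer defluorination in untested homologs from pocket size or ancestry, missing contributions from elsewhere in the protein. A classifier built on entire sequences helps prioritize those unknowns. You have measured every candidate on the intended substrate, so those contributions are already included in your rates.

Subtract the blanks, divide each initial fluoride-release rate by the amount of enzyme, and compare the means with their replicate scatter. Scale up the fastest, using expression yield to settle any near tie.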